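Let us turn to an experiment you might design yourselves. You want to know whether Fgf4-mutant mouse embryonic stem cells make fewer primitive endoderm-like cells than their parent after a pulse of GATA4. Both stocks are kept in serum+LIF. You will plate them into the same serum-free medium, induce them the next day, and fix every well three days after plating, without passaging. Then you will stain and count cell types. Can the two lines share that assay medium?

Yes, they can, and the calendar tells you why. There is a real difficulty with these mutants, known from bench experience: keep them in serum-free 2i+LIF for the long term and they proliferate much more slowly. We do not know the cause. If you wanted to carry them in 2i+LIF for passage after passage, I would tell you to include 10% fetal bovine serum, which is one workable way to maintain them.

But look at what these cells will go through. Their stocks live in conventional serum+LIF. They spend three days without serum, they are never passaged in that time, and then they are fixed. A problem of long-term maintenance gives you no reason to redesign so brief an assay.

So here is what you do. First, take both lines from healthy stocks that have been handled alike. Second, wash away the serum, count the cells, and seed equal numbers into replicate coated wells in the same serum-free medium. Third, leave them for a full day before induction. The effects of serum may last longer than that, but your two lines have the same serum history, so the comparison is matched.

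Fourth, give both the same GATA4 pulse, keeping some uninduced wells as a baseline. Let them differentiate in the same inhibitor-free medium, because a MEK inhibitor would block the signalling you want to examine. Fifth, fix all the wells together on day three, and stain for a primitive endoderm marker such as SOX17, for NANOG, and for nuclei. Finally, apply the same thresholds to both lines and express each cell type as a fraction of the cells scored.

When you want a repeat, start again from the stocks. For the assay itself, make up one serum-free medium and use it for both lines.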